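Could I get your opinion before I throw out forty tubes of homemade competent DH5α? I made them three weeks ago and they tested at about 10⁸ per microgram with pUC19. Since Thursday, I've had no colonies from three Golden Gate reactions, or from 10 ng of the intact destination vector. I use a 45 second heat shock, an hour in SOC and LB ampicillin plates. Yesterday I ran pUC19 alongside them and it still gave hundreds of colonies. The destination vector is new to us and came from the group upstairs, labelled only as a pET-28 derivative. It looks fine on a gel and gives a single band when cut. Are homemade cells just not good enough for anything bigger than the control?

Keep the cells. The likeliest problem is the plates, because pET-28 carries kanamycin resistance, whereas pUC19 carries ampicillin resistance. That would explain why both the intact vector and your assemblies fail while the control works. Cells at 10⁸ per microgram are fine for a plasmid this size and for routine Golden Gate.

1. Transform 10 ng of intact vector, keep the hour in SOC, and plate equal amounts on kanamycin (50 µg/mL) and ampicillin. Colonies only on kanamycin will settle it overnight.
2. Transform 2 to 5 µL of any leftover Golden Gate reactions at the same time and plate on kanamycin, since they may have worked all along. Include cells without DNA to check the new plates.
3. Ask upstairs for the map, particularly the marker and any dropout cassette. Some Golden Gate destination vectors carry ccdB, which kills DH5α. In that case the intact vector will fail on both antibiotics and needs propagating in a resistant strain such as DB3.1, but correct assemblies will still grow in your cells.

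If nothing grows on kanamycin and there is no map, send the vector for whole-plasmid sequencing before repeating the assemblies. When you do get colonies, screen several by colony PCR or digest, then sequence one before moving it into an expression strain such as BL21(DE3).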